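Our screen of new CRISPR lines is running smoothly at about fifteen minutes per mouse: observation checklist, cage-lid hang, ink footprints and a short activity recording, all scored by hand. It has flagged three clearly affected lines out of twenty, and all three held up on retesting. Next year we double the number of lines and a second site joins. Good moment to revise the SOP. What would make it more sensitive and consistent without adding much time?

I would keep all four tests, add a short rod hang, and put the effort into automated scoring and tighter definitions. Three confirmed hits suggest the screen finds strong phenotypes reliably, so the likely gains are in subtle ones.

Track the activity videos with ezTrack or a commercial package, fixing arena size, lighting and duration. Spend the saved time on body weight and three grip strength pulls, about two minutes per mouse. Give checklist items defined 0 to 3 scores with example clips, including hindlimb clasping. Measure footprints only from uninterrupted runs.

Use identical wire grids for hanging, since cage lids vary. Impaired mice can reach normal times by keeping still, hooking their hind paws and wrapping their tails, so film and score those too. A 3 mm rod between posts over padding is harder, because they must lift their hindquarters and travel. Run three trials of up to 60 seconds, counting reaching a post as success. It also tests coordination and may not help in every line, so pilot it and check that most controls manage it.

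Sensitivity also depends on design. Aim for 10 to 12 mice per genotype, balanced by sex, tested blind alongside littermates at a fixed age, time of day and test order. Analyze continuous measurements with sex and batch in the model, and set the retest threshold beforehand. A lenient threshold is fine if you confirm hits in a fresh cohort.

Before launch, have both sites score the same twenty videos and test your mildest confirmed line with controls. That checks agreement and sensitivity together. Keep comparisons within site, repeat the shared scoring quarterly, and chart control values to catch drift. Run one batch with both old and new scoring so your first twenty lines remain comparable.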